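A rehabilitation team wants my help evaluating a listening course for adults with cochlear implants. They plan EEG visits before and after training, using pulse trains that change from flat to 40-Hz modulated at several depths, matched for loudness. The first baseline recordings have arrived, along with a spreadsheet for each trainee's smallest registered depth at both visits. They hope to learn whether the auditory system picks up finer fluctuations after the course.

Most people would fit change-response amplitude against depth at each visit and subtract the thresholds. But that response seldom survives below full modulation, even where encoding does, so I'd be subtracting inflated or missing numbers. My outcome will be the 40-Hz steady-state response within the same trials.

Stable implant artifact could masquerade as excellent encoding at both visits. I'll therefore require sampling fast enough to separate the pulse artifacts, interpolate over them before filtering, and use the far mastoid against Cz. Each visit must include five-minute, full-depth recordings at 34, 37, 40 and 43 Hz. Dividing the slope of unwrapped phase lag (degrees per hertz) by 360 should give 0.030–0.050 seconds. A delay close to zero makes that visit unmeasurable.

Then I'll test about 200 two-second segments per depth with Hotelling's T² on their 40-Hz Fourier coefficients, entering the shallowest significant depth beside its noise, SD/√N. These are upper bounds, so a quieter recording alone could look like improvement. They aren't validated as perceptual or training outcomes, so I'll request repeat baselines and behavioral thresholds too.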